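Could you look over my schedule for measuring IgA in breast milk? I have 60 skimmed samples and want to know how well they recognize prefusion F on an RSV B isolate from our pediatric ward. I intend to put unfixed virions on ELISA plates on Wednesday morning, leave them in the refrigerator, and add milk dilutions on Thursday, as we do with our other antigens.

Move the coating to Thursday and do it at a controlled 20 °C. Try one to two hours in PBS, then block and add the milk straight away. Refrigeration destabilizes many RSV clinical isolates, and a day of it can remove much of the prefusion signal without changing total F. Milk rich in prefusion-specific IgA could then look weak.

Those coating conditions are unvalidated, and the conformational evidence covers just one isolate in suspension, so check yours before spending any milk. Hold coated wells at 4 °C and 20 °C, and read them at the start, at your intended duration, and at 12 and 24 hours. Use at least triplicates for AM22, which detects prefusion F (P), and for palivizumab, which detects both forms (T). Detect these controls with anti-IgG, because your anti-IgA conjugate will miss them.

After subtracting background, divide P/(P + T) by its starting value. Pick the condition that retains most while giving adequate T, and put both controls on each milk plate. Return to Wednesday coating only if retention stays near one.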